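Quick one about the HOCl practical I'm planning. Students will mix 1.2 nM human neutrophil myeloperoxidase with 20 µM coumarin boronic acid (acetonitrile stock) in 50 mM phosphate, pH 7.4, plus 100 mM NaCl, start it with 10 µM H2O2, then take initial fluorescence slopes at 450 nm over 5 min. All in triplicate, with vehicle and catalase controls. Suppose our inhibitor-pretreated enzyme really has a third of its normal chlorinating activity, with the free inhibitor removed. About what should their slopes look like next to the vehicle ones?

Let's follow the peroxide first, since it can oxidise the boronate without the enzyme, and catalase would abolish both routes. With a rate constant of roughly 1.5 M⁻¹ s⁻¹, our concentrations give about 0.3 nM of product per second. The enzyme, at a rough 5 to 20 turnovers per second, makes 6 to 24 nM HOCl per second. The direct route therefore adds only a few percent to the vehicle slope.

Next we follow the HOCl. It reacts with the boronate thousands of times faster than peroxide does and is trapped within seconds, with little competition from phosphate, acetonitrile or so little protein. It could chlorinate the fluorescent hydroxycoumarin, but early on, unused probe greatly outnumbers product. That side reaction and peroxide depletion may bend the vehicle trace later, so we fit the early straight portion.

We should therefore see pretreated slopes about one third of the vehicle slopes, or roughly 35 to 40% before subtracting the small background measured in an enzyme-free well. The catalase wells should be nearly flat.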